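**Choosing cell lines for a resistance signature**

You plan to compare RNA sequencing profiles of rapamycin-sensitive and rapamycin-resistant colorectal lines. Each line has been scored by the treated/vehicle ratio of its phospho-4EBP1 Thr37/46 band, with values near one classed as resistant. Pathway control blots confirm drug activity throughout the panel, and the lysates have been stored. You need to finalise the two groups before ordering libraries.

**Likely problem:** The resistant group may contain responders. An antibody that binds either or both threonines gives a score of roughly fS + (1 − f)D, where S and D are the fold changes of the singly and doubly phosphorylated forms, and f is the single form's fraction of the untreated signal. If S were 2 and D were 0.25, a line with f = 0.1 would score about 0.4, while one with f = 0.4 would score nearly 1. Identical fold changes would land in opposite groups, and deeper sequencing could not repair the error.

**Remedy:** Measure S and D before assigning any line.

1. Predict masses for the tryptic peptide spanning both sites and its missed-cleavage products, at 79.97 Da extra per phosphate. Make sure the epitope survives cleavage.
2. Denature, reduce, alkylate and trypsinise 100–200 µg per sample.
3. Dose every digest equally with heavy standards for each phosphoform and an unmodified 4EBP1 peptide. Desalt over C18.
4. Enrich overnight at 4°C using your scoring antibody, covalently immobilised on magnetic beads. Enrich the unmodified peptide separately.
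5. Pass the beads through PBS, 10 mM ammonium bicarbonate and water. Begin with buffered 1 M KCl if background is troublesome.
6. Spot for MALDI by eluting in CHCA, 50% acetonitrile and 0.4% trifluoroacetic acid. Use reflector mode for identification and linear mode for intensities.
7. Obtain S and D by dividing each form's treated endogenous/standard ratio by its vehicle ratio, then by the total-protein fold change.
8. Regroup the lines, counting a reproducible fall in D as a 4EBP1 response even when S rises.

**Verification:** Repeat the captures, especially for borderline lines. Do not group by occupancy inferred from raw peak heights, since recovery and ionisation can vary between forms. How often masking occurs across cell lines is unknown, so compare S and D with each lysate's blot score.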